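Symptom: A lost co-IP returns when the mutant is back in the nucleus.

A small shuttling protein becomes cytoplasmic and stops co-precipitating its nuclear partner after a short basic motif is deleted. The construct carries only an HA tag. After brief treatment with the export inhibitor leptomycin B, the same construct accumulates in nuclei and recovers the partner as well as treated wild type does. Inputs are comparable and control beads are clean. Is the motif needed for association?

Restored association is ambiguous when it comes from adding a nuclear localization signal, because that basic sequence might replace the deleted one in binding. Here, nothing was added to the protein. Blocking export changed its location, and it associated with neither the motif nor a substitute present.

Accept the ordinary reading. Report that the motif promotes nuclear accumulation and is dispensable for association under these conditions. Show the images and blots for treated and untreated cells together. No further mutants are needed to support that conclusion.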